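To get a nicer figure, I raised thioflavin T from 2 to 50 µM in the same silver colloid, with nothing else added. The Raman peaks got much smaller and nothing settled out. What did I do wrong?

You most likely just added too much dye. Thioflavin T is a cation, so besides being your analyte it acts as the aggregating agent for a negatively charged silver colloid. At 2 µM it can partly neutralise the particles and produce the small clusters whose gaps give most of the signal. At 50 µM it may coat them so quickly that they become positively charged and cluster less. You then have more dye but fewer hot spots, which fits with nothing settling out.

The next possibility is overaggregation, since large clusters can enhance poorly yet stay suspended for a while. Absorption by the free dye is worth considering only with a violet or blue laser, because it absorbs near 412 nm.

To tell these apart, compare the colour and extinction spectra of plain colloid and both mixtures, blanking against the matching dye solution because its band overlaps the silver plasmon. If the 2 µM sample has a long-wavelength shoulder, often near 700 nm, that is weaker at 50 µM, the particles have probably been partly restabilised. A grey sample with a broad, flat spectrum points to overaggregation. A positive zeta potential at 50 µM would support the first explanation, if you can measure it.

For the figure, try 0.5, 1, 2, 5 and 10 µM in fresh colloid, keeping the added volume, mixing and waiting time the same. I would expect the best signal in the low micromolar range, falling sharply once there is too little dye to aggregate the silver. Use the strongest shoulder as your guide, because overdosed samples can still show some aggregation. Make fresh mixtures, since diluting the 50 µM sample will not reliably undo what happened.

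If you need more signal, stay at 1 to 2 µM, add NaCl to about 10 to 20 mM after the dye, and follow the spectrum for ten minutes to find the best time to measure. Otherwise, go back to your original conditions and average more scans at modest laser power. Four times as many will roughly halve the noise.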